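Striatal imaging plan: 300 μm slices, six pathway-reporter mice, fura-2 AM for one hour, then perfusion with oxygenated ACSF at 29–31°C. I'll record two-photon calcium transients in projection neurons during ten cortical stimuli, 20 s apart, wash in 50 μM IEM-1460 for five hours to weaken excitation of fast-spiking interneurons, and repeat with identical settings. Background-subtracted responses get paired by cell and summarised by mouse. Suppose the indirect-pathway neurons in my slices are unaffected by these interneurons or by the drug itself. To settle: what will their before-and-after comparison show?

If neither the drug nor the interneurons influence these cells, their paired comparison measures whatever else changes between recordings. The important question is therefore whether a dye-loaded slice stays stable for five hours at 29–31°C.

Over a wash-in of about twenty minutes, drift would usually be modest. Five hours is fifteen times longer, and comes on top of cutting, recovery and an hour of loading. Warm cells extrude fura-2 and sequester some in organelles over tens of minutes to hours, leaving less cytosolic indicator to report each spike. Background subtraction cannot restore that signal. Dividing by resting fluorescence compensates partly, but trapped dye dilutes the fractional change, and dimmer transients slip below detection. Bleaching should matter much less, provided the laser is shuttered during the wait.

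The slice also ages. Oxygenated ACSF can keep many neurons alive this long, but some will deteriorate, and the severed cortical axons may respond less effectively to the same stimulus. Because somatic calcium transients largely report spikes, a modest loss of synaptic drive can turn a responding cell into a silent one. Pairing by cell and summarising by mouse remove neither effect, since the drug recording is always the later one in all six animals.

The indirect-pathway neurons will most likely show smaller transients and fewer detectable responses afterwards, with some cells lost altogether, despite having no true drug response. The size of the decline cannot be predicted closely, but it could easily be mistaken for suppression by IEM-1460. The wash-in should be shortened to roughly 20–30 minutes, with occasional stimulation to develop the use-dependent block, and the change compared with that in vehicle slices on the same schedule. Under the stated assumption, that drug-versus-vehicle difference should be about zero.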